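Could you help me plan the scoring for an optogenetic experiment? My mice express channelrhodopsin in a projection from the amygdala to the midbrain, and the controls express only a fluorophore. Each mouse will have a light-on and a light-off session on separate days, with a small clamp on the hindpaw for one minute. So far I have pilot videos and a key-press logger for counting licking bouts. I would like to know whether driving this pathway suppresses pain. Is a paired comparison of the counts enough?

Add a key for paw shaking, make the logger record durations, and leave the camera running after the clamp comes off. A mouse in greater pain can spend so long shaking that it licks less, so your counts could drop whether the pathway suppresses pain or amplifies it.

1. Commit to three main outcomes now: time shaking while clamped, licking while clamped, and licking after removal.
2. Counterbalance session order, use the same light schedule in both groups, and code the videos.
3. Film a baseline under that session's light condition without the clamp, to see whether stimulation alone provokes either behavior.
4. Film 60 seconds with the clamp on and a fixed period afterward. Start with five minutes, and check in pilots that controls recover sooner. Sensitized mice can keep licking for minutes after controls have stopped.
5. Mark the onset and offset of all shaking and licking episodes. Report seconds and bouts for each period, without trying to count single licks, which are too fast.
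6. For each outcome, subtract light-off from light-on within each mouse, then compare those differences between groups.
7. If you need one clamp score, use (shaking seconds + licking seconds) / observed seconds, counting overlap once. It is unvalidated and can conceal a switch, so show both components.
8. Read increased shaking plus persistent licking afterward as a heightened response. Conclude suppression only if responding falls, no other pain behavior takes over, and movement is normal.
9. Log jumps and escape attempts, and run an open field to look for hypervigilance or motor impairment.
10. Confirm the direction with another sustained stimulus, such as mustard oil. Unchanged heat latencies or formalin licking would not exclude an effect.

The evidence for this reversal is narrow, and competition between the behaviors has not been tested directly. Plot shaking against licking for each mouse, and inspect the timelines to see whether shaking fills the gaps in licking.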